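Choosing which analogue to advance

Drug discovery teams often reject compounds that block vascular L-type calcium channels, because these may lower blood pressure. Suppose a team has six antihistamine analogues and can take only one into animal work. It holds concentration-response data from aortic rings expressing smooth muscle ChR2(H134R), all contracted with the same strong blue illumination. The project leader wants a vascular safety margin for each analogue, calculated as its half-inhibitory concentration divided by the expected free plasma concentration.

Before calculating any margin, establish that a saturating L-type blocker abolishes contraction at the intensity used. Bright light sustains almost full force despite block, apparently because calcium enters through ChR2. A potent blocker can therefore seem to have a wide margin and be advanced as the safest analogue.

Record seven-minute responses from about 0.01 to 7 mW/mm², with and without 1 µM nifedipine. Fit each tension curve to T = Tmax/[1 + (EL50/I)^s], with I the intensity, EL50 its half-maximal value, and s the slope. The upper limit is the highest intensity at which 1 − T(blocked)/T(control) remains at least 0.95. Light above about 0.1 mW/mm² can also alkalinize the cells, so it requires evidence of stable intracellular pH.

If the existing data were collected above these limits, repeat the concentration series on fresh rings under dimmer light, alongside nifedipine, and calculate margins from those results. Check that the analogues survive illumination, and confirm the deciding values with calcium current recordings, since relaxation alone does not identify the target.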